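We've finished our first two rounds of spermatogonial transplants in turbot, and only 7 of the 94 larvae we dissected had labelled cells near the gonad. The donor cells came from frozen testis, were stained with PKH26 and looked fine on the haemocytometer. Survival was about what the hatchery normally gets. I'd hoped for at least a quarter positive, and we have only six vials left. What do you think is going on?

My best bet is that the larvae were outside their most receptive stage. Donor spermatogonia follow the cues that guide the host's own primordial germ cells, and colonisation falls sharply once somatic cells enclose those. Larvae can also be too young: Senegalese sole take cells best around the onset of metamorphosis, though turbot may differ. The window shifts with temperature, so go by length, eye migration and histology as well as age. I would inject three stages: before metamorphosis, just as it begins and as it finishes.

Next is too few undifferentiated type A spermatogonia. A suspension from maturing testis can look excellent yet consist mostly of later stages that cannot colonise. Count the large round cells with big nuclei, roughly 10 µm across, and check viability after staining, aiming for over 80%. If they are scarce, use immature donors or enrich on Percoll, bearing in mind that gradients lose cells.

Delivery is the third possibility, because small larvae leak and the gut is easily hit. Aim for roughly 5,000 to 20,000 cells in as little volume as you can, remix often, and pause before withdrawing the needle.

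Before thawing more, section a few larvae at the size you injected and practise with fresh immature testis, if you can get it. Then split one vial across the three stages, using staggered spawns so that you can inject on one day, with 40 to 50 larvae each and a fresh-cell group alongside. Check five per group the next day, and score the rest at three to four weeks against uninjected siblings. An empty cavity on day one points to delivery, clearly better results at one stage point to timing, and success with fresh cells alone points to the frozen stock. If everything stays low, check the label by keeping some stained cells in culture, and try another donor.

Keep the other five vials until you have that answer, and rear any remaining injected fish. Your 7% may still give useful recipients, though cells near the gonad need confirming as incorporated germ cells, ideally by vasa staining.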